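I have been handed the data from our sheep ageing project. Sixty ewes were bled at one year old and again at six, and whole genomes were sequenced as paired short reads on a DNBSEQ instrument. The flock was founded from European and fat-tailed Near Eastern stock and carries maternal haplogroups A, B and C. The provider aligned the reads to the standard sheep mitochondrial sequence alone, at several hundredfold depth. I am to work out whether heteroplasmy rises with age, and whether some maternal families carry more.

Before counting anything, I need each ewe aligned to a reference from her own lineage. The standard sequence belongs to haplogroup B, so I should expect the more distant ewes, especially C, to show extra mixed sites from the mapping alone. High depth, strict mapping quality and a 15% threshold will not protect me, and a different sequencer leaves the mismatch in place. The suspected, untested cause is that real reads drop out in divergent stretches, giving nuclear copies of mitochondrial DNA a larger share.

My order of work will be as follows.

1. I will use the provider's alignments to build a coding-region tree and assign lineages, rejecting nobody for mixed sites yet.
2. I will pick a complete reference near the root of each lineage, avoiding gaps, nonsense variants, many private mutations and clustered reversions.
3. I will map every library to each reference separately with identical settings, keeping deduplicated, properly paired primary alignments with mapping quality above 30. Calls will need base quality of at least 20, depth of at least five and a minor allele fraction of at least 0.15.
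4. I will count mixed and missing coding positions and compare references within each lineage by rank test, taking each age separately. If each lineage does worse on the others' references, that is evidence of bias.
5. I will compare ages and families using only the matched alignments. This is the step that matters most.
6. For consensus quality, I will exclude samples with either count above the upper quartile plus 1.5 interquartile ranges, pooling lineages only if their distributions agree. I will report heteroplasmy before and after exclusion.

Support for this comes from one pipeline, and the effect could be smaller in sheep, so step 4 is my own measurement of it. If a family difference vanishes, it was probably an artifact, though that does not prove equality. Surviving calls could still be nuclear copies or contamination.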